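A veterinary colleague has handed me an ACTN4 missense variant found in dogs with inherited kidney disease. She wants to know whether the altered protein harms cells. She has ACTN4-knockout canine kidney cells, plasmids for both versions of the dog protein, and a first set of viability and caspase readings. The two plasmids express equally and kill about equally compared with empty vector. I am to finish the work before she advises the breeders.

Why does the normal protein kill? The knockout removed ACTN4, but its paralog ACTN1 also crosslinks actin. If ACTN1 is abundant, adding wild type might push their combined activity too high, hiding any harm peculiar to the variant. I can't call this variant benign yet.

I'll blot for ACTN1 first. If there is plenty, I'll run vector, wild type and variant, each after control or ACTN1 siRNA designed for the dog transcript. The siRNA goes in a day early, at a dose that leaves vector cells healthy. Parallel blots must confirm depletion and matched expression at harvest.

I'll divide each reading by that of vector with the same siRNA, then test the construct-by-siRNA interaction across independent experiments. If wild type returns to baseline and the variant still kills, that supports a toxic gain of function, since an inactive protein should resemble vector. If both still kill, I'll recheck depletion and titrate the plasmids.

Evidence for such masking is slim and its mechanism unproven, so I want a second siRNA and confirmation in cells from affected dogs.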